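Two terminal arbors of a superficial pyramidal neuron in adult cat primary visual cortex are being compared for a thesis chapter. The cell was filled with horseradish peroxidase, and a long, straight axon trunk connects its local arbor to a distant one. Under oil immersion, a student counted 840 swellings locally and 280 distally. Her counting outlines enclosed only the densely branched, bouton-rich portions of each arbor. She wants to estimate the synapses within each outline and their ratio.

Count one synapse per swelling, which gives about 840 and 280 synapses, a ratio of three to one.

To see why, consider how a swelling enters the tally. The label fills the axon, revealing a bulge wherever there is a presynaptic terminal or merely a bulky mitochondrion. If a fraction p of N bulges each form one synapse, the synapse number is S = N × p. A tally drawn from two kinds of axon is therefore a sum:

S = N(cluster) × p(cluster) + N(link) × p(link).

In these cat neurons, p(cluster) is close to 1. Along straight links, many bulges have mitochondria and no vesicles, making p(link) roughly 0.55. Equating bulges with synapses thus produces an excess of about 0.45 × N(link).

Here the outlines took in only the branched clusters. The trunk contributed nothing to either tally, so N(link) is zero and the excess vanishes. The expression reduces to S ≈ N(cluster). The student can use her counts as they stand, describing them as light-microscope estimates of synapses within the outlined arbors.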